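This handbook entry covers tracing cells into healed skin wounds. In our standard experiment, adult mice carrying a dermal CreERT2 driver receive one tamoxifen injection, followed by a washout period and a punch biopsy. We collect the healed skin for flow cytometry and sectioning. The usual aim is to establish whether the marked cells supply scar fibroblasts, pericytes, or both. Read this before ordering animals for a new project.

Compare two reporters before ruling out any fate. Following a single injection, one Rosa26 reporter may recombine in less than a tenth as many cells as another. The inefficient one can leave real descendants blank while lighting up the rest of the scar.

1. Pair driver heterozygotes with EYFP/mTmG breeders, and dose their driver-positive offspring together. Each inherits one reporter, and using siblings limits differences in age and background.
2. Record recombined cells as a fraction of live skin cells by flow. Divide the EYFP value by the mTmG value separately for several litters, because a single ratio is unreliable.
3. Where possible, repeat in mice bred to carry both alleles, which removes dosing differences. Book the spectral cytometer, since ordinary filters separate GFP and YFP poorly.
4. Adopt the reporter that labels more cells, even if it looks worse. This choice matters most, because staining can rescue weak fluorescence but cannot reveal an unrecombined descendant. For example, Wnt2-CreERT2 labels embryonic lung far more extensively with the dimmer R26R-EYFP than with mTmG.
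5. Apply anti-GFP only to single-reporter skin, as it detects both proteins. Scan thick confocal sections so that rare clusters are not overlooked.
6. For each reporter, calculate the share of labeled cells carrying each cell-type marker. Apparent fates can shift along with total labeling.
7. Confirm unexpected fates with another marker, check where the driver is expressed at injection, and examine wounded mice given no tamoxifen. These controls catch misidentification, direct labeling, and leak.
8. Report labeled fractions as minimum contributions and empty compartments as "not detected." Even a good reporter misses cells.

The lung ranking has limited support and no established mechanism, so do not assume it holds in skin or rescale counts with it. Expect smaller gaps when recombination nears saturation. For clonal work, the sparser reporter may be preferable.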